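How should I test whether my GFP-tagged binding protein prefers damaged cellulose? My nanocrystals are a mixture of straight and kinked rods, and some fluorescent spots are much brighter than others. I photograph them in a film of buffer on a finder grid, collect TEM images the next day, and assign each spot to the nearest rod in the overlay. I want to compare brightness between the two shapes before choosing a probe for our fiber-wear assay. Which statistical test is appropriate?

Your brightness values come from wet rods and your shapes from dried ones. Drying relocates and clusters them, so the nearest rod may be the wrong one, which no test can fix.

Repeat with the labeled crystals in 1% gelatin, which preserves spacing, position and fluorescence without concealing them in TEM. Combine suspension and 2% gelatin equally by weight, warm for 15 minutes at 45 °C, cool, apply and blot. Capture fluorescence promptly, then dry for TEM without rewetting. Validation is scant, so compare shapes only where the surrounding pattern agrees between images.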